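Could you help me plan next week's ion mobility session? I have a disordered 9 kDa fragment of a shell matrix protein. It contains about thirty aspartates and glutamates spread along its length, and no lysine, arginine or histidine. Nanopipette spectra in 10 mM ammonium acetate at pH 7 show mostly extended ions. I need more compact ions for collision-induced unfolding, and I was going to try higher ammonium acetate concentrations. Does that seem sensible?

Adding salt is the usual way to seek compact ions, and its flaw is that it can open a disordered chain held together by oppositely charged regions. Your fragment has no basic region, so that attraction is absent. Its acidic groups repel each other, and screening them should let it contract. Go ahead with your series.

Prepare 10, 50, 100 and 200 mM ammonium acetate at matched pH and protein concentration. Keep out stray calcium, since specific binding could change the shape independently. Hold the polarity, emitter size and gentle source settings constant.

Record mobility for every charge state. Normalise each cross section distribution to unit area, multiply it by that state's share of the intensity, and add the results. This captures population moving between charge states. Compare the mean and compact fraction across replicates, because the size of the shift has to be measured for your fragment.

Use the buffer that gives the most compact ions with a stable spray. Then isolate an intense, low-charge precursor with compact mobility and begin your voltage ramp.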